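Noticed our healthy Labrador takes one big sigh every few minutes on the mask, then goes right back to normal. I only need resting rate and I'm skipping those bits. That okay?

Yes, that's fine. Occasional sighs are normal and help reopen small collapsed areas of lung. Just skip them the same way each time:

1. Leave out the sigh, any pause after it, and the next two or three breaths, or more if the rhythm hasn't settled.
2. Count complete breaths over a quiet minute, dividing by only the time you kept so that the gaps don't lower the rate.
3. Average about three such stretches, avoiding panting, and note the exclusion rule in your methods.

The mask itself can shift the rate a little, so if you want a true resting value, count chest movements while the dog lies quietly without it.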